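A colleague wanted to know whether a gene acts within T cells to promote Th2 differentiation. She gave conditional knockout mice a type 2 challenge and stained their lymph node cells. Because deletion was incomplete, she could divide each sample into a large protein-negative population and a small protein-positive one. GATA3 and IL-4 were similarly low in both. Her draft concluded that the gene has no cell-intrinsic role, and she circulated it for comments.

Using undeleted cells as internal controls is the usual approach, but it assumes that they received the signal to differentiate. Th2 cells supply IL-4 to one another. When most cannot contribute, intact cells may fail too, so an intrinsic requirement can produce exactly the similarity she describes. The draft needs the following work.

First, she should compare the escapers with cells from separate control mice given the same challenge. Normally responding escapers would support her reading. Impaired escapers would leave it unsupported.

In that case, mixed bone marrow chimeras should decide the matter. She should give irradiated CD45.1 hosts equal amounts of CD45.1/CD45.2 control and CD45.2 mutant marrow, and challenge them no sooner than eight weeks later. The expected gene-sufficient fraction is 1 − md, with m the mutant share and d the deletion efficiency. At 80% deletion, equal mixing triples that fraction from 20% to 60%.

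She should then gate live single CD4+ T cells, separate the donors and discard host events. Keeping the protein stain will stop escapers from diluting the mutant phenotype. For each donor, she needs the GATA3+ IL-4+ frequency, along with the GATA3-high to GATA3-low ratio and IL-4 within each gate to distinguish differentiation from cytokine output.

Before running a paired test between donors, she must confirm that the control donor responded strongly, ideally against control-only chimeras. A mutant deficit beside responding controls is intrinsic. Normal responses in both suggest an environmental cause. Poor responses in both settle nothing and call for a smaller mutant share.

Polarizing cells in culture is no shortcut, because added IL-4 may bypass the requirement. Evidence for this masking is limited, and IL-4 shortage has not been directly shown to cause it. Genotyping sorted escapers would check whether they had instead lost an allele or retained protein after deletion.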